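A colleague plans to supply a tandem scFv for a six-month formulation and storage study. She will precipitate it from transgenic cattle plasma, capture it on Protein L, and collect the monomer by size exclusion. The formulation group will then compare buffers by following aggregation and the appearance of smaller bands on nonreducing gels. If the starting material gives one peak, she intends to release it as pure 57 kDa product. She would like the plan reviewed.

Insert a Protein G pass after capture and keep the flow-through. Although charts list Protein L as not binding bovine immunoglobulin, this eluate will contain bovine IgG, albumin–product complexes and bovine kappa chain. Protein G retains most of the IgG and lets the Fc-free product through.

Precipitate with 50% saturated ammonium sulfate, redissolve in phosphate-buffered saline and capture on Protein L. After acid elution, neutralize and exchange into phosphate-buffered saline at pH 7.2. Apply this to Protein G, then run the unbound material on Superdex 200 to obtain monomer with little albumin. Product loss on Protein G isn't established, so measure the final amount before promising vials.

The release wording also needs changing. A kappa species of about 50 kDa on nonreducing gels stays with the monomer, so one peak does not establish purity. The formulation group could easily mistake that band for a breakdown product of the scFv. Approve the plan with the added column, and supply a day-zero gel with a note that residual kappa chain is expected.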